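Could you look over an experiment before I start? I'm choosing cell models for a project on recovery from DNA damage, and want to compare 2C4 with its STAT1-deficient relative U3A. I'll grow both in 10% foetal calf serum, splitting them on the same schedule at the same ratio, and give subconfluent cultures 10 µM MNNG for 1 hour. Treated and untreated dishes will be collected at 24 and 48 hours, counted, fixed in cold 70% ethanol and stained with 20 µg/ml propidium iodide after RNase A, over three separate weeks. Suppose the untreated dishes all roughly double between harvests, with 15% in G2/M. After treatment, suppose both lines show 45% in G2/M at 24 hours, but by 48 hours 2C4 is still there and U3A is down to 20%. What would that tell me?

The first thing I'd look at is the untreated counts, because comparing two lines at fixed times depends on how fast each cycles. If U3A were much faster, it might reach and clear a G2 block earlier while responding to damage in just the same way. But both lines double in about 24 hours and both have 15% in G2/M, so their baseline cycling is well matched. They also reach the same 45% a day after treatment. A small difference in speed hidden within "roughly double" wouldn't plausibly leave one line at its peak and the other nearly back to baseline, so I'm happy with the comparison.

That leaves a real difference in how long the response lasts. Both lines accumulate 30 percentage points above baseline at 24 hours, so U3A can mount the initial G2/M accumulation without STAT1. By 48 hours, 2C4 retains all of that excess, whereas U3A retains only 5 points, having lost about five-sixths of it. Your treated cell counts and DNA profiles will show how those cells left: rising numbers with a refilled G1 peak would mean division, while falling numbers with sub-G1 material would mean death.

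If the pattern holds across the three weeks, you can conclude that 2C4 sustains its G2/M accumulation after MNNG through 48 hours, while in U3A it is transient. That makes them a useful contrasting pair for your recovery project, and I'd go ahead as planned.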